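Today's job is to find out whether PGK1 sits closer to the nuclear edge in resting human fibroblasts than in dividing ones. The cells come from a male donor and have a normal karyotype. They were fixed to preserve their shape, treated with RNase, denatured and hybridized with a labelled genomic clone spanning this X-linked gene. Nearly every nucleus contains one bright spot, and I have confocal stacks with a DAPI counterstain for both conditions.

Can I take a lone spot as the gene's position? That becomes doubtful when the signal is RNA, since transcripts can gather away from their source and have to be checked against a DNA probe. These cells, however, were RNase-treated and denatured, so the probe is already reporting DNA. One spot is also what a single X chromosome should give. I'll segment the nuclei, measure the shortest 3D distance from each spot's centre to the DAPI boundary, and compare resting with dividing cells. I can report the results as gene positions.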